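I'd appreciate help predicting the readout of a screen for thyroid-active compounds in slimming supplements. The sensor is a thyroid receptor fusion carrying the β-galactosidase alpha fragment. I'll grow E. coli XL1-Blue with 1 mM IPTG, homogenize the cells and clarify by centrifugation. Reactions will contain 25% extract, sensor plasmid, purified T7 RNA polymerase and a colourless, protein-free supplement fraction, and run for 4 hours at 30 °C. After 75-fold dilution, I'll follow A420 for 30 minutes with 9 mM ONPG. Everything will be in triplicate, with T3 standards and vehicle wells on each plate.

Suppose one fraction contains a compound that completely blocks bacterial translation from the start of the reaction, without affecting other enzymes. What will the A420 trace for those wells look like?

A misleading trace would arise if the extract already contained active β-galactosidase, since blocking translation cannot remove existing enzyme, and T3 standards could still respond above that background. Growth with IPTG makes this worth considering, because a wild-type lac strain would supply enough enzyme to turn ONPG yellow rapidly even after 75-fold dilution.

XL1-Blue, however, lacks a functional chromosomal lacZ and carries lacZΔM15 on its F′ episome. IPTG therefore loads the extract with the inactive omega acceptor, which needs an alpha fragment to form working tetramers. Here the only source of alpha is the sensor plasmid, added after lysis. T7 polymerase will still transcribe it, but no protein will be made, so complementation cannot occur. The fraction contributes neither colour nor enzyme, and spontaneous ONPG hydrolysis is negligible over 30 minutes.

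The A420 trace will therefore be essentially flat at the reagent and extract background, like a reaction without plasmid. Its slope will be below those of the T3 standards, and also below vehicle to the extent that the unliganded sensor has basal activity. The fraction would look inactive or antagonistic even if it also contained a thyroid agonist. Testing it against a constitutively expressed alpha fragment would reveal the general inhibition.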